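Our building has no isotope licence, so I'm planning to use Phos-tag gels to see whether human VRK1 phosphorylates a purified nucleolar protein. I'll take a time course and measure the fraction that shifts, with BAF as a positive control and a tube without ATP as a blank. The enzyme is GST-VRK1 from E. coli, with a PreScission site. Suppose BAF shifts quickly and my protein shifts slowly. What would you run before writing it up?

Your only source of VRK1 still carries GST, and that could decide the result. In radiolabelled ATP assays, this fusion labels BAF and also, less strongly, free histone H3. Without GST, BAF is labelled as before and the H3 signal falls below detection. A fast BAF shift would thus prove that your preparation is active, while leaving open whether VRK1 itself acts on your protein.

Here is what I would run.

1. Divide the enzyme stock and keep one portion intact.
2. Treat the other with GST-tagged PreScission protease for 22 hours at 4 °C. Use glutathione resin to take out free GST and protease, and confirm on a stained gel that the recovered kinase is cleaved. A His-tagged or FLAG-tagged preparation is an alternative.
3. Bring both forms to the same molar concentration, allowing for the mass of GST.
4. Set up four parallel time courses: fusion with BAF, fusion with your protein, cleaved enzyme with BAF and cleaved enzyme with your protein. Retain your blanks.
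5. Compare them before the shifts plateau, using images that aren't saturated.
6. Read BAF first. Similar shifts show that the cleaved enzyme has kept its activity. If your protein then shifts only with the fusion, its signal depends on the GST preparation.

Will this certainly settle it? The cleavage conditions work for VRK1, and the comparison is a sound test of whether your shift needs the fusion preparation. I can't predict the outcome from free H3, because the effect varies with the set-up. On a short H3 peptide read by antibody, GST-tagged and FLAG-tagged VRK1 are similarly weak. For that reason, describe a missing shift as undetectable in this assay, rather than as zero activity.

Start the digest the day before your time course, and write the protein up as a substrate if the cleaved enzyme shifts it.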